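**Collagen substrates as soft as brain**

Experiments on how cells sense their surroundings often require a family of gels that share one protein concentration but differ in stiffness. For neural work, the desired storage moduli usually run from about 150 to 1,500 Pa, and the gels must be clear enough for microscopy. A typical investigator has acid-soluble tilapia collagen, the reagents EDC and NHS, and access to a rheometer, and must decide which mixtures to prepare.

The proportion of the two reagents should be settled before their amount. Conjugation procedures commonly employ 0.5–1 mole of NHS per mole of EDC, but in direct collagen gelation these proportions make stiffness difficult to predict. A proportion of 0.1 provides both an orderly response and a broad range. Without any NHS, gels are two to three times softer.

EDC concentration then serves as the single control. For 0.3 wt% collagen, 22 mM yields approximately 150 Pa and 100 mM approximately 1,500 Pa. Further additions bring little gain, although they cause no softening. At 10 mM, no stable gel forms.

Chilled collagen at pH 3 is combined with chilled reagents at a constant NaCl concentration, poured, held overnight at 25 °C, and washed extensively in PBS. The neutralization customary for fibrillar gels is omitted because fibrils scatter light.

These values have a narrow experimental basis and apply neither to preformed fibrillar gels nor to encapsulated cells. Each new lot should be measured at 22, 50 and 100 mM EDC, with intermediate recipes interpolated piecewise.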